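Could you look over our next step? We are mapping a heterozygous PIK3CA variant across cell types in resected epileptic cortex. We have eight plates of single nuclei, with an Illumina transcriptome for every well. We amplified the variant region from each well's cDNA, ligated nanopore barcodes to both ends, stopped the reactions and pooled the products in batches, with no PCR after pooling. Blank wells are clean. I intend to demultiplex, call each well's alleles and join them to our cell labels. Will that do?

Yes, demultiplex and genotype each well as you intended. Require the same barcode at both ends, weight the bases at the variant site by quality, and call the mutant allele where its support clearly exceeds sequencing error. Then tabulate the calls by cell type.

Extra work is needed when the amplicon comes from pooled droplet cDNA. In that setting, barcode matching and consensus calling can give implausibly many mutants, perhaps because molecules from different nuclei form PCR chimeras or their short tags are misread. Carrier types are then established from a stricter set, in which each barcode and UMI pair must also occur in the Illumina reads for the gene.

All your amplification took place before pooling, so templates from different nuclei never shared a PCR, and you do not depend on droplet barcodes or UMIs. You have no need for that second set.

As usual, report how many nuclei were genotyped in each type and leave sparse types unresolved. Some reference-only nuclei will be carriers whose mutant transcript was not captured.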